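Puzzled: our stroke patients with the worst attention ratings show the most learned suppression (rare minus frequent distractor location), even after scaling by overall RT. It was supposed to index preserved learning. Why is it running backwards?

My best bet is that your score partly measures distractibility. Patients with poor attention are captured more, so they have more cost to reduce. Halving a 200 ms cost gives 100 ms of suppression, while halving a 60 ms cost gives only 30, and scaling by overall RT doesn't remove that.

Plot distractor-absent, frequent and rare RTs against the ratings, split by lesion side, to separate the possibilities:

- If both distractor costs grow proportionally with impairment, that points to capture. Relate suppression to the ratings adjusting for capture (rare minus distractor-absent RT), and avoid individual ratios, which are unstable. Use separate rare-location trials for each score, since shared noise distorts the adjustment. If the association disappears, you cannot distinguish learning from distractibility.
- If the effect is largest when the frequent location is contralesional, neglect or a field cut may be mimicking suppression. Compare locations within the same hemifield.
- If it shrinks without distractor-location repeats, it reflects short-lived priming, so exclude those trials.
- If a few patients drive it, check their errors and trial counts, then rerun with medians and a rank correlation. They can also inflate split-half reliability, so estimate it with and without bivariate outliers.

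Should the pattern survive, learning may really be preserved, since it need not decline with clinically rated attention. To establish that, test equal-probability blocks before and after training. A group-level bias that emerges with training and persists afterwards is much better evidence, especially if targets at that location also become slower on distractor-absent trials.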